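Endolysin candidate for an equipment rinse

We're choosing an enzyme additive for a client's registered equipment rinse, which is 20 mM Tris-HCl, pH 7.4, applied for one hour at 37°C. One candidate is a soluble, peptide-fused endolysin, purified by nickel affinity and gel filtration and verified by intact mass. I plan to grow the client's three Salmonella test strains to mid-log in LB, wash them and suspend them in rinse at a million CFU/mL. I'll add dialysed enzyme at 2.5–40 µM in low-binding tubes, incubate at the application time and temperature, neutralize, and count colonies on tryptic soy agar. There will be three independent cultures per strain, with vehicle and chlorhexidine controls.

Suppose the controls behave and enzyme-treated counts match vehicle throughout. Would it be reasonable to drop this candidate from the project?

The main obstacle for an endolysin attacking Salmonella is the outer membrane, which shields the peptidoglycan that would be exposed in a Gram-positive target. Your fusion peptide presumably exists to cross that barrier. It might work better with EDTA or an organic acid, but the client's rinse is a registered formulation, so needing another ingredient would be a real shortcoming for this project.

Tris can itself loosen the outer membrane, and low ionic strength favours binding by cationic peptides. That could flatter an enzyme destined for a different environment, but here the buffer is the product. Washed, mid-log cells are also generally easier targets than starved or surface-attached cells, and the dilute buffer offers little osmotic protection once the wall is damaged. Failure under these conditions makes success on equipment unlikely.

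I also considered whether the enzyme might never get a fair chance. Low-binding tubes and micromolar doses make adsorption an unlikely explanation, while dialysis removes purification additives. Even the lowest dose supplies roughly a billion molecules per cell. Intact mass does not prove correct folding, but solubility and gel filtration argue against gross aggregation. A separate assay on exposed peptidoglycan could distinguish poor catalysis from poor entry, which would help with redesign, but neither answer would make this preparation a useful additive.

The readout suits the question, because colony counts measure survival without requiring visible lysis. Incomplete neutralisation or peptide-induced clumping would lower the counts, so neither would explain a match with vehicle. Tryptic soy agar may let injured cells recover, but those are survivors the client would care about. Chlorhexidine confirms that the procedure can detect killing.

Yes, go ahead as planned, and drop the candidate if counts match vehicle across all three strains and the full dose range. I am confident that the risk of discarding a useful additive for this rinse is low, although the result would not rule out activity in other formulations.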